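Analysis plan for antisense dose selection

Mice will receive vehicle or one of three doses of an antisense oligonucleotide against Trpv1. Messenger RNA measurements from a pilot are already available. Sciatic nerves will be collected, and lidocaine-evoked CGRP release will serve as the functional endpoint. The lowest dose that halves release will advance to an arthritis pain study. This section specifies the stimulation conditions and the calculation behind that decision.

Dose selection will use release evoked by 10 mM lidocaine, applied once for five minutes. Under this condition, eliminating TRPV1 removes over nine tenths of the response. We will not use 30 mM, which depresses control release and triggers channel-independent secretion, partly through stored calcium. Successful knockdown could then appear ineffective, prompting an excessive dose or abandonment of the treatment.

Each nerve's preceding buffer value will be subtracted from its lidocaine value. The lowest dose whose median is at most half the vehicle median will advance, with a Mann–Whitney comparison reported.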